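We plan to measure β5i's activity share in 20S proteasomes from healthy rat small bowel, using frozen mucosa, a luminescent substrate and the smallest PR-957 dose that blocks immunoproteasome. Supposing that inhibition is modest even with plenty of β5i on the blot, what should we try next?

Your dose is borrowed from a different target, and a borrowed dose can leave capable responders below threshold. In sparse neuron labelling, a dilution of activating vector that suits the hippocampus leaves infected cerebellar cells dark, probably because they switch on less readily.

Your dark cells could be intermediate proteasomes. Their unblocked activity would be booked as standard, making β5i look too small.

In preparations from engineered human cells, β1–β2–β5i needs more PR-957 than other β5i subtypes. Check whether that holds in rat. Titrate your sample from 10 nM to 10 µM beside standard proteasome, immunoproteasome and, if possible, that intermediate. Suspect intermediates if activity keeps falling after immunoproteasome is blocked but before standard responds. Adopt a dose that blocks the intermediate and spares standard.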